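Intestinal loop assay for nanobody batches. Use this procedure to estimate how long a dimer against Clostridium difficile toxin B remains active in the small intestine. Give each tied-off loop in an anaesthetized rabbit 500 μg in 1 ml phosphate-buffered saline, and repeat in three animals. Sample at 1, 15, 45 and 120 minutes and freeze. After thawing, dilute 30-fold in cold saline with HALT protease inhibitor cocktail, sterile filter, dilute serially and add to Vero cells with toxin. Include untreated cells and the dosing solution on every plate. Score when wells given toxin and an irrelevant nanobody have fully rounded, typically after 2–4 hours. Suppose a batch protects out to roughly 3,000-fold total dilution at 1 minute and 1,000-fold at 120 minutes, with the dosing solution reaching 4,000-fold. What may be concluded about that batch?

If this result misled me, I would suspect the gut contents, since none of the plate controls contains them. Proteases or bile acids could impair toxin B and pass for surviving nanobody. However, they would have to work at a 1,000-fold dilution, after protease inhibitor treatment. Millimolar bile acids would by then be roughly micromolar, and proteases would be very dilute. I might worry about protection confined to the first few wells, but it is unlikely to explain this endpoint. The inhibitor cocktail is also diluted far below working strength, and the 1-minute titre sits sensibly just below that of the dosing solution.

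I also can't see changes in loop volume. Secretion would lower the titre without destroying anything, while water absorption would hide some loss. That could account for part of a threefold change, but absorption would have to be extreme to disguise near-complete destruction.

I would conclude that the batch remains substantially active for at least two hours in the rabbit loop. Its neutralizing concentration is then roughly a third of the 1-minute value and a quarter of the dose. I would not assign a precise half-life or attribute the whole decline to proteolysis, given the coarse endpoints and unmeasured volume.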